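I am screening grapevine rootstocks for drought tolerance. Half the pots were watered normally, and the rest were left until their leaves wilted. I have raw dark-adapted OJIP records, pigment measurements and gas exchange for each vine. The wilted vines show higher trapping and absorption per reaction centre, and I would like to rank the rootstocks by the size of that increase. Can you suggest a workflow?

Before ranking, find out how much of the increase survives a connectivity correction. Severe wilting can reduce excitation transfer between photosystem II units. Standard fluxes ignore that transfer and run low wherever it is strong, so your watered controls may be underestimated more than your wilted vines. This alone could produce an apparent increase.

For each leaf, read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and maximal fluorescence Fm. Recalculate the usual fluxes with F50 as the baseline if necessary.

Next, obtain VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). The curvature constant is C = (WE−W)/[VJ×W×(1−WE)]. Revisit the early readings wherever C is negative or unusually large.

Multiply every flux by its own leaf's 1 + C, then test the drought response and rank the rootstocks using both original and adjusted values. Report the rankings together and flag changes as dependent on the model. Evidence for the adjustment is thin, so check which ranking better matches chlorophyll content and CO₂ uptake per absorbed photon.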